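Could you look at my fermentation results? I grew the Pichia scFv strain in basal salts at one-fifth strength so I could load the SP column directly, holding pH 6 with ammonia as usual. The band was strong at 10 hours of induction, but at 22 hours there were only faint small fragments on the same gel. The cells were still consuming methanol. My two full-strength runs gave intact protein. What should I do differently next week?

My best bet is that the cells ran short of nitrogen and released proteases. In basal salts, the starting ammonium comes from the ammonia used to neutralize the phosphoric acid, so one-fifth of the acid gives you about one-fifth of the reserve. The controller adds ammonia only when pH falls, so neither steady pH nor continued methanol use proves there was enough.

The starvation mechanism isn't certain, so if you kept supernatants, measure ammonium in the 10 and 22 hour samples, alongside a full-strength one. A fall to around 10 mM or less would support it. Also incubate intact scFv for a few hours with untreated and boiled late supernatant. Loss only in the untreated tube confirms protease activity.

Next week, put 5 g/L ammonium chloride in the starting medium, before adjusting the pH. That adds about 95 mM ammonium. Ammonium sulfate at 6 to 7 g/L supplies similar nitrogen, but needs testing as a substitute. Don't wait for a low reading or the first fragments, because proteolysis can start abruptly and take all the product between samples. Check ammonium every four to six hours from the glycerol feed onward, topping up to stay above roughly 50 mM, especially before you leave for the night. Run reducing gels at the same times, since disulfides can hide cleavage, and harvest when the intact band stops growing.

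If ammonium was plentiful, the next suspect is exhaustion of phosphate, potassium or magnesium, since you cut those too. Use half-strength salts or induce at a lower biomass, keeping PTM1 at its usual dose. In either case, inducing at 20 to 22 °C usually reduces proteolysis, though you should check that methanol doesn't accumulate. If you can't measure ammonium in time, combine half-strength salts, the supplement and cooler induction.

The supplement adds roughly 12 mS/cm at the start, so you probably won't be able to load the SP column directly. Check harvest conductivity and dilute or diafilter to about 5 to 8 mS/cm, or whatever your scFv is known to tolerate. Keep the harvest cold, add PMSF, and make any downward pH adjustment just before loading, because acid proteases become more active.

Harvesting at about 10 hours is a reasonable stopgap. If you must have a full yield next week, go back to full-strength salts and dilute or diafilter before the column.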